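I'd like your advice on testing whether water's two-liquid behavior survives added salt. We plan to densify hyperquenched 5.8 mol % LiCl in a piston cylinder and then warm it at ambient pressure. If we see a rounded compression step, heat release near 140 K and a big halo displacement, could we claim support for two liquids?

That glass gives those signs while apparently merely relaxing, so look for the dense state's own glass transition. Results vary between labs, so check it beside pure water. Anneal both to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench to 77 K. Compare first scans at 30 K/min, since a large 140 K rescan step cannot decide this. Also follow diffraction during warming. If only water shows a separate transition near 120 K, and your halo drifts where water's jumps, report probable relaxation and leave out the two-liquid claim.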